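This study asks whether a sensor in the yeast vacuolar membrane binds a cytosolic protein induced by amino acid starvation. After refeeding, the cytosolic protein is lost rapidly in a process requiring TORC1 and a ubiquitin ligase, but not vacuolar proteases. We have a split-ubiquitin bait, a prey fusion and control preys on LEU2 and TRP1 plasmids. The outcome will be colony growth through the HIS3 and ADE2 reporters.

**Primary condition.** We will base conclusions on agar containing 75 µM MG-132, 0.5% DMSO and, for drug entry, 0.003% SDS. Split-ubiquitin assays require a surviving prey, and feeding is expected to send ours to the proteasome. Untreated plates could therefore miss real binding. We will not rely on rapamycin, because doses that protect the prey can also prevent colonies.

**Scoring.** Tenfold dilution series will be read after three days at 30°C. Histidine and adenine selections will be run separately to preserve weak signals. A positive requires better growth than the negative prey on the same selective plate, with comparable growth on −Leu/−Trp.

**Secondary comparison.** Parallel plates will contain DMSO and SDS alone. A signal confined to MG-132 will be reported as consistent with masking by degradation.

**Checks.** Support for this formulation is limited to one protein pair. If the inhibitor impairs control growth, we will reduce it. Negatives will remain inconclusive until immunoblotting shows increased prey, and positives will require an independent binding assay.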